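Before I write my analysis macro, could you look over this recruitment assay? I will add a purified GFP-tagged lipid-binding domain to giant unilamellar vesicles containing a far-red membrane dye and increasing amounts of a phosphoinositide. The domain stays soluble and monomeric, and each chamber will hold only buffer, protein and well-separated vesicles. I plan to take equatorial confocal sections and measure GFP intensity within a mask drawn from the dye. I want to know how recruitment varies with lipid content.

Your mask measurement is the right one. Such measurements fail when protein collects beside the labelled structure, as RalA does beside mitochondria in CCCP-treated human cells, because signal outside the mask receives no credit. Your chambers contain a soluble monomer and a single kind of membrane. There are no carriers, neighbouring compartments or protein clusters to hold signal next to a vesicle. The domain accumulates by binding the very bilayer that contains the dye, a few nanometres from it, so the two signals coincide in a confocal image.

Write the macro as follows.

1. Acquire every lipid composition at the same protein concentration, incubation time, laser power and detector gain, keeping the brightest rims below saturation. Vesicles without the phosphoinositide form the zero point of the series.
2. Select vesicles in the far-red channel and focus on the equator of each, where the membrane appears as a sharp circle.
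3. Threshold the dye image to make a rim mask, using one rule throughout the series.
4. Transfer that mask to the GFP image and measure the mean intensity inside it.
5. Subtract the mean rim value of the zero-point vesicles. This removes the contribution of free protein, detector background and any binding that does not depend on the phosphoinositide.
6. Average the corrected values for each composition within a vesicle preparation, and use independent preparations as your replicates.

A higher corrected rim intensity means that more domain is bound to the membrane, and an unchanged value means that there is no detectable extra binding at that protein concentration. Plot corrected GFP intensity inside the rim mask against the mole percentage of phosphoinositide, and report that curve as membrane recruitment.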